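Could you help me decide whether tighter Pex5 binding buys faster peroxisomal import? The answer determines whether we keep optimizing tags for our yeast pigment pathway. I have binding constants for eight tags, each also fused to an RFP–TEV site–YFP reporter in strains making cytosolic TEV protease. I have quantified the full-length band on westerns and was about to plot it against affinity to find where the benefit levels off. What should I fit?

A fit to those bands could show a false plateau and persuade you to stop optimizing too early. Peroxisomes take in folded complexes, so TEV probably travels inside on the reporter and goes on cutting, which erases the advantage of fast tags. That route has not been shown directly, but you can test your bands against a measurement that does not require imported reporter to stay whole.

First, choose one protease level that leaves measurable RFP in both compartments, and confirm that it is matched using a CFP fusion. Fast tags may need your strongest promoter.

Next, take unsaturated confocal images of live cells at identical settings. Find peroxisomes by YFP and calculate B, the background-subtracted ratio of mean peroxisomal to mean cytosolic RFP. RFP remains wherever it was cut loose, so it records whether import came first.

Finally, compute f = Bv/(Bv + 1 − v), using a peroxisomal volume share v of about 0.0085 for glucose cultures. Plot f against affinity, treating its absolute values as approximate, before deciding whether binding still matters.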